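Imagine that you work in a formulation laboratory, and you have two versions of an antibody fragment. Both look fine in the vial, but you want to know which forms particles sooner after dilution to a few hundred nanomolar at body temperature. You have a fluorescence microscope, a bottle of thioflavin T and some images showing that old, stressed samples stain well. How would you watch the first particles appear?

Your biggest decision is how much dye to put in. You might copy 5 µM from a staining recipe or 20 µM from a plate assay. But those old samples had already aggregated when they met the dye. Now it will be there during assembly, and it may bind the assembling species. With dilute full-length p53, 10 µM is enough to inhibit aggregation. An effect like that could make a poor antibody look stable.

So begin at 1 µM for both fragments, without aiming for any molar excess. Filter the stock, then measure its concentration by absorbance.

That starting value rests on one protein with mostly amorphous aggregates, so you must test it on yours. Take the lowest protein concentration that aggregates measurably and incubate it with 0, 0.5, 1, 5 and 10 µM dye. At the end, top everything up to the same dye concentration. Otherwise, stronger staining could disguise weaker aggregation. Compare counts, areas and intensities, and keep the lowest level that you can see live and that agrees with the sample grown without dye.

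What if the picture is faint? Work on the imaging first. Average about 50 frames of 50 ms and apply a bandpass filter to find the particles. For each one, add up (I − B)/B across its pixels, with I the pixel intensity and B the background.

Sticky particles transfer badly, so grow them where you will look at them. Place droplets of about 30 µL in a sealed, humidified glass-bottomed chamber, clear of the walls, and return to fixed fields. Run a pilot for up to 72 hours, because dilute samples may need a day or more.

Lastly, if you want mass, measure what remains soluble and subtract it from the starting concentration. Spots below the solubility limit may be soluble oligomers, so analyze them separately from mature aggregates.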